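Testing purified calcium sensors is supposed to identify the best one for imaging cells. The usual buffer, however, omits magnesium, which cells contain and which narrows some sensors' response far more than others'. A poor performer can thus look competitive.

Growth tests can flatter a fungal mutant in a comparable way. It may match its parent at 37°C but stall at 38°C, close to a mouse's nightly temperature. Neither test presents the challenge that separates good from bad.

**Worked case**

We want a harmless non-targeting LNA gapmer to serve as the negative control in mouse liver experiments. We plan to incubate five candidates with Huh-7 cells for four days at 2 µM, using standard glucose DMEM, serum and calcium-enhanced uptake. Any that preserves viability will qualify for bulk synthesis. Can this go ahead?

Candidates qualify here by doing nothing under easy conditions, which is just where faults stay silent. Glucose medium corresponds to the magnesium-free buffer or the cooler incubator, probably because glycolysis sustains cells whose mitochondria are harmed. A hepatotoxic oligo could become the supposedly inert control.

Change the medium first. Hepatoma cells can react weakly to such a gapmer in glucose, yet show plain death and caspase activation in galactose. Dose for two to five days in glucose-free DMEM containing 10 mM galactose, 10% FBS and 9 mM added CaCl₂. This challenge is artificial, unlike magnesium or body heat, and the gapmer evidence is thin, so set the pass mark using oligos already known to be toxic or tolerated in mice.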